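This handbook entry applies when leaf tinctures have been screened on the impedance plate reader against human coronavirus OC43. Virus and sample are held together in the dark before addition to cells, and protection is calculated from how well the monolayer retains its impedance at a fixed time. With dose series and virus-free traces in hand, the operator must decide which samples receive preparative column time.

1. Measure pheophorbide A per unit dry extract by HPLC at 650 nm against an authentic standard. Traces of this common chlorophyll derivative can fully explain protection from enveloped viruses after dark incubation, making raw impedance rankings misleading.

2. Titrate pure pigment in three independent runs, matching virus, cells, lighting and readout time. Outside results are mixed, so confirm its potency here.

3. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), with slope h, and set c to dose times pigment mass fraction. This predicts what the pigment achieves alone.

4. Subtract the prediction from each sample's protection. Base selection on this difference, because worthwhile samples usually contain pigment too.

5. Use doses that leave virus-free traces normal, and dilute when predictions approach full protection. Toxicity and saturation both mask other actives.

6. Give column time to samples above 80% protection with the largest significant differences. Count error in both the reading and the prediction, since either can create a false gap.

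7. Recheck after each separation, because pigment accumulates in certain fractions. Remaining activity may still come from familiar substances such as tannins.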